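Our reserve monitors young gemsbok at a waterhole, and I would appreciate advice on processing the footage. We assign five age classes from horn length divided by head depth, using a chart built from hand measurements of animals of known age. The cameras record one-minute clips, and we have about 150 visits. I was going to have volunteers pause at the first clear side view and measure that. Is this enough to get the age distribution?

Have the volunteers search each clip before measuring. A head can look side-on while the horn leans toward or away from the lens. The visible length is then the true length multiplied by the cosine of that lean, so 30 degrees removes about 13%. Unless head depth shrinks equally on screen, the animal scores too young.

Step through the head movements, including those after an apparently excellent view. Pick the frame where the horn is closest to perpendicular to the sight line and the head landmarks are clear. Calculate the ratio there and apply your chart. Keep unmeasurable animals in broad visual classes where you can.

I cannot say how large the effect is in gemsbok, so have a random subset scored at both the first clear view and the best view. For each starting class, calculate the fraction that moves and the average signed shift, with a bootstrap interval. Combine classes that prove unstable. For visits offering just one frame, use those wider classes and state that the ages are probably underestimates.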